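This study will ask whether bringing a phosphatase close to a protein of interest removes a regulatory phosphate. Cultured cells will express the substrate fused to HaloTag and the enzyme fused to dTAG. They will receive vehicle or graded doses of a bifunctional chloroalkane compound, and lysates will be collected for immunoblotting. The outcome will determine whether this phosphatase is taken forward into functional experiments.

We will score abundance (whole target smear/loading control) separately from phosphorylation (phospho-signal/total target), because such compounds can deplete Halo fusions and make phospho-signal alone overstate dephosphorylation. Every dose will be tested in expression-matched active-enzyme, inactive-enzyme and tag-only lines.

Success will require a downward shift or reduced phosphorylation ratio that depends on both compound and active enzyme. Fading throughout the three lines will be classified as depletion. Depletion alone will not disqualify the phosphatase, since the tags and ligand may be responsible. We will first repeat the analysis using bromoTAG-dTAG and non-covalent BDPIC.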